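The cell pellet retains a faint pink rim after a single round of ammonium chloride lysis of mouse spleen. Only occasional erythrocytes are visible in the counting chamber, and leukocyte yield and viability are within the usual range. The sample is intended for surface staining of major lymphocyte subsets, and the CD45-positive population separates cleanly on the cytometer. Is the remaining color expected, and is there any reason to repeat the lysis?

Yes, a faint pink rim is expected after one round of ammonium chloride lysis, and there is no reason to repeat it for this sample. Spleen contains a great many red cells, and it takes very few survivors to tint a pellet. It also contains reticulocytes and nucleated erythroid precursors, which resist lysis better than mature erythrocytes, so even a good preparation may not turn white.

The chamber and cytometer are better guides than the color. Occasional erythrocytes, normal yield and viability, and a clean CD45-positive population mean the lysis did its job. Another round would cost some leukocytes through extra exposure and washing without improving your subset measurements.

Go ahead with your usual Fc block, viability dye and surface stain, keeping a few things in mind:

- Exclude erythrocytes from the count used to set up staining. A nuclear stain such as acridine orange helps if an automated counter has trouble separating them from small lymphocytes.
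- Report subset frequencies as a proportion of live, single CD45-positive cells, so differences in residual red cells don't change the denominator.
- Set the acquisition stopping count on that same gate, so each sample contributes a comparable number of leukocytes.

A second lysis would be worthwhile in a future preparation if the pellet stayed distinctly red throughout and erythrocytes were numerous enough to obscure the count or crowd the lymphocyte gate. In that case, resuspend in about 1 mL of lysis buffer for one to two minutes at room temperature, dilute promptly with at least ten volumes of staining buffer, and spin at 300 to 400 g for five minutes. Loosening the pellet thoroughly before the first lysis usually avoids the need. For enlarged spleens rich in erythroid precursors, excluding Ter119-positive cells works better than further lysis.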